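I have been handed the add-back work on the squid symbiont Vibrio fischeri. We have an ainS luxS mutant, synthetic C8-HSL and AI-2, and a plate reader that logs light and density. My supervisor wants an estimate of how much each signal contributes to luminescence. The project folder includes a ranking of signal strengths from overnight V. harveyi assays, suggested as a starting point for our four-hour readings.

I should first work out what each well will contain at four hours. That ranking may fail even within V. harveyi. In freshly diluted luxM luxS cells, HAI-1 alone gives roughly a thousandth of the light from AI-2, yet can double the response to a little AI-2. Empty receptors keep driving the common relay, and the strong overnight response may include self-made CAI-1. That explanation is untested and labs report differing results, so I will check the behavior here and borrow no numbers.

My mutant retains LuxI, so its own 3-oxo-C6-HSL could contribute. I will sample culture fluids through growth and assay them with a reporter for that signal.

Next I will cross C8-HSL and AI-2 doses, including zeros, and read early and late. With R as blank-corrected light per optical density, I will look for R(both) above R(C8-HSL) + R(AI-2) − R(vehicle). A strain also lacking luxI, with and without added 3-oxo-C6-HSL, would test the background contribution. I will call no signal unimportant until I have seen it in combination.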